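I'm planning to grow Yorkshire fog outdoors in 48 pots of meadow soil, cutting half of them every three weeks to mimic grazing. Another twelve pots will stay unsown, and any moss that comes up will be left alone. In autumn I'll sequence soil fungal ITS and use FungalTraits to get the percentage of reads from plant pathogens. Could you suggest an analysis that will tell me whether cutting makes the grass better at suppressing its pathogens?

Most people would compare the summed percentage between treatments and credit any drop to grass defences. But that sum includes fungi that attack other plants, and one can supply most of the effect. This happens with clipped sweet vernal grass in one soil, where the variant responsible is assigned to a reportedly moss-specific genus, although its actual host is unconfirmed. Whether your grass behaves similarly needs checking.

List the most abundant pathogen variants, and test genera against cutting using negative binomial models with false discovery rate correction. Refit your model without the dominant responder, and report both versions. Compare the effect sizes, because an effect can lose significance without disappearing. Then verify the leading taxa's identities and read up on their hosts. Absence from your unsown pots won't identify a host, since shade, moisture and moss may differ there too.

If the effect persists among plausible pathogens of Yorkshire fog, go on to test defences. If it fades, attribute it mostly to that taxon and, if its host is uncertain, examine grass and moss separately for infection.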